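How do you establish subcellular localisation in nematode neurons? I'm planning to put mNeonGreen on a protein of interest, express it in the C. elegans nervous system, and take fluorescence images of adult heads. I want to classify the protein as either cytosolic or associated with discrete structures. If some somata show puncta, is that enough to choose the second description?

No, because mNeonGreen makes foci in some of those somata with no protein attached. Overexpression makes them most obvious, but single-copy animals have them too. Use monomeric EYFP instead, and check that it carries A206K. By itself it remains diffuse in young adult head neurons even at high expression.

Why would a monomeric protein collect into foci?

The cause is unsettled. The foci may be solid aggregates, and the main alternative is accumulation in lysosomes. There is limited evidence that ordinary EYFP, which goes dark in acid, also forms some foci. That argues against lysosomes without excluding them for mNeonGreen.

You can proceed without knowing. If you do use mNeonGreen, compare many cells with a tag-only line matched for promoter, expression, neurons and age. Whatever that shows, remake the fusion with monomeric EYFP at a similar level. Surviving puncta don't depend on mNeonGreen. Lost puncta could be artefacts or real acidic compartments, so stain the untagged protein to decide. Classify the protein as punctate only once the replacement tag or the staining agrees.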